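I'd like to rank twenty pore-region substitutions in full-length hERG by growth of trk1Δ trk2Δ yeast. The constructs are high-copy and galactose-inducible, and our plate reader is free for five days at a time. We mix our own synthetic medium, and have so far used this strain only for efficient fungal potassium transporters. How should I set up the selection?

You're moving an assay from proteins that excel at the task to one that may barely manage it. Settings carried over in such a move can leave a real response below detection. People testing touch in rats meet this when they move from the paw to the chin of a feeding animal, where withdrawal often takes more force than their strongest paw filament supplies.

For you, the setting is potassium. At the 1 mM KCl or less usual for transporters, every allele could look dead, leaving nothing to rank. hERG can instead need about 5–10 mM. That figure is empirical, and other groups' results vary, so confirm it first.

Pregrow unmutated hERG and empty-vector cells with 100 mM KCl, wash thoroughly, and inoculate at OD 0.05 into inducing medium at pH 6.0. Test 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM at room temperature for five days. Subtract the empty-vector growth rate from hERG's at each level. Rank your substitutions where that difference is largest and reproducible while empty vector remains nearly flat, just below the host's own growth threshold.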